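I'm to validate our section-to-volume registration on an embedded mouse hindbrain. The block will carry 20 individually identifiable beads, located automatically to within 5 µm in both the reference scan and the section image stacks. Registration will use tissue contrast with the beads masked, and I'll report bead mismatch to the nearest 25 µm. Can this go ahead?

The obvious objection is circularity, but masked beads cannot steer the fit that they are judging.

I'm more interested in whether the mismatch pools several errors, since a pooled figure inflates whichever one gets the blame. With anatomical landmarks, an expert's wrong choices can outweigh the algorithm's error severalfold, even when she repeats them faithfully. That is when I would need a simulated stack to tell the two apart.

Here, though, nobody decides where a structure lies or which section contains it. The beads are independent fiducials, can't be confused with one another, and are located much more finely than I intend to report. There is no annotator's share to separate. I'll run the plan as written and report the bead distances as registration error.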